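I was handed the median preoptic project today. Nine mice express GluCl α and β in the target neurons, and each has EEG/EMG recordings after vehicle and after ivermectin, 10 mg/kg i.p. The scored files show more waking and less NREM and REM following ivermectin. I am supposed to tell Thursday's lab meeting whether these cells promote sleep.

Ordinarily I would run a paired test against vehicle, but that credits silencing with everything the injection does. This much ivermectin can produce the same pattern without a channel, and just as consistently. On Thursday I can only say that the result matches the drug's own action and the cells' role is unknown.

I need a validated dose, and there seems to be little room: 5 mg/kg may spare control sleep and still work, whereas 2.5 may do nothing. That guidance is thinly supported, so I'll check it here.

I'll prepare β-only surgical controls and record a baseline day, then at least 48 hours after 5 mg/kg. Their confidence intervals must exclude meaningful shifts in every state. I'll also confirm day-two silencing electrophysiologically in α+β mice.

Both groups will then get vehicle followed by ivermectin at matching circadian times, with four recording days split by light phase. My estimate will be the α+β change minus the β-only change, tested as a group × treatment interaction. Any deprivation experiment gets its own drug-only control.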